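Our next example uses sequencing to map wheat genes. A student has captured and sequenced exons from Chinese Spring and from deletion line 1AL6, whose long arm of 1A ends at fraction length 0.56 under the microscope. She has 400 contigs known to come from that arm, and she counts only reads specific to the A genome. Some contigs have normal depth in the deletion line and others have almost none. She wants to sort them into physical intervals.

Get the same measurements from independent deletions, 1AL1 at 0.17 and 1AL3 at 0.61, and check that the losses nest. Whatever is missing from a longer arm must be missing from every shorter one. Include several known distal genes spread along the arm, because one could miss a retained piece.

Why not simply call her covered contigs proximal? Reads come from the whole genome, while the microscope measured one chromosome. Distal sequence surviving anywhere gives coverage, and deeper sequencing only repeats that answer. Indeed, 1AL6 retains some markers that 1AL3 lacks. A translocation might explain this, but the evidence is limited and other seed lots may differ. If she repeatedly sees that reversal for several contigs, she has confirmed the problem in her stock.

She should take her boundaries from the consistent lines. Coverage in both 1AL1 and 1AL3 means centromere to 0.17. Coverage in 1AL3 alone means 0.17 to 0.61, and coverage in neither means 0.61 to 1.00. She can then look for broad agreement with syntenic gene order. Until then, missing coverage in 1AL6 supports a distal position, while covered contigs remain unresolved.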